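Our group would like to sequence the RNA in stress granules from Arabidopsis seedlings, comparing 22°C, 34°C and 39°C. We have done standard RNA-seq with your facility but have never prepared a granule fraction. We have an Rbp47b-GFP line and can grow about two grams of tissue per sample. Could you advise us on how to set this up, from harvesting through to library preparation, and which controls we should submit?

I'd enrich granules by centrifugation, immunoprecipitate Rbp47b-GFP, and sequence each IP alongside its total lysate. Pilot this at 22°C and 39°C first, and image all three temperatures, since 34°C is near the threshold for granule formation.

Heat for 30 minutes at the same time of day, monitor the actual plate temperature, and freeze immediately. Grind 2 g in liquid nitrogen and thaw into about 4 ml of 50 mM Tris pH 7.4, 100 mM potassium acetate, 2 mM magnesium acetate, 0.5% NP-40 and 0.5 mM DTT, with RNase and protease inhibitors. Filter through Miracloth, clear at 850 × g for five minutes, and save 5% as input. Pellet at 18,000 × g for 20 minutes, resuspend, and incubate with anti-GFP magnetic beads for an hour at 4°C. Wash four times, check capture by western, then extract with TRIzol and glycogen and treat with DNase.

Expect nanograms at best. Use a low-input, random-primed kit with plant rRNA depletion for both IPs and inputs, as poly(A) selection biases against short tails. Aim for 30 million reads each.

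Submit at least three biological replicates per temperature, plus matching free-GFP IPs for background. Compare IP with input, because heat changes the transcriptome itself. Low yield at 22°C is expected. If heated samples also yield too little, sequence the pellet and call it granule-enriched. If 34°C gives clear foci but poor recovery, material may be dispersing on lysis, which would mimic lower recruitment. Formaldehyde crosslinking before freezing might help, but would need its own pilot in seedlings, with a fixed 22°C control.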